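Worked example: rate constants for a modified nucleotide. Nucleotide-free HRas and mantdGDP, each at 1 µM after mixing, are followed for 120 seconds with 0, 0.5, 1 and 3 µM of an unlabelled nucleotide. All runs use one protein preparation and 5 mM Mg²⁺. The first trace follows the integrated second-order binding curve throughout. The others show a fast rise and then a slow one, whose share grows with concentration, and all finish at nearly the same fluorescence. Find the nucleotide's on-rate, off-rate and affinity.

The informative trace is the one without unlabelled nucleotide, which obeys one-step binding for the full 120 seconds. Some nucleotide-free Ras preparations rise slowly even with probe alone, apparently because part of the protein must first leave a non-binding state. That conversion then belongs in the model, or its amplitude is credited to the competitor. Here the same preparation, observed for the same time, shows nothing beyond the hyperbolic tail expected of equimolar reactants. The slow phase can therefore be read as replacement of competitor by probe.

Use the ordinary scheme, with protein R, probe M and competitor C:

R + M ⇌ RM

R + C ⇌ RC

Integrate the rate equations numerically and fit all four traces with shared constants, taking signal = offset + scale × [RM]. Hold the probe's off-rate near 10⁻⁴ s⁻¹, since two minutes of data cannot determine it, and start both on-rates at 5 µM⁻¹ s⁻¹. Once one parameter set describes every curve, report kon,C, koff,C and Kd = koff,C/kon,C.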